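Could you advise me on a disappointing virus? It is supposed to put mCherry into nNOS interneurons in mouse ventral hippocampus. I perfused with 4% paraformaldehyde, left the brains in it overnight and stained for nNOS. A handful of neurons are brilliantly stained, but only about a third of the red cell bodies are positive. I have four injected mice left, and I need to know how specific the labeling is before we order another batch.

Most people would first shorten the overnight post-fix, but you should lower the concentration too. Fixation in 4% paraformaldehyde can hide nNOS in roughly half the cells that would otherwise stain, while strong expressers stay bright.

Skip the 4% perfusion. Immerse fresh blocks in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4, at 4°C. Timing is unvalidated, so try one, two and four hours, keeping the shortest that preserves morphology and mCherry. Stain alongside 4% tissue, and compare 100 × double-positive somata / all red somata per mouse before replacing the virus.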